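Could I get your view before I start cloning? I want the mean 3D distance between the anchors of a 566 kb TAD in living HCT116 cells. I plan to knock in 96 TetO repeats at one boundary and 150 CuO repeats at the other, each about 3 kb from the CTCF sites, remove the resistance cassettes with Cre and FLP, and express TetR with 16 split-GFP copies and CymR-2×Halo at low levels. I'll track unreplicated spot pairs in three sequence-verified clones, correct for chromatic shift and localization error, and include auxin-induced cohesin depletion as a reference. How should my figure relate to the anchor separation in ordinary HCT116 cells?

I'll start with what these cells carry that ordinary HCT116 cells don't, namely several kilobases of protein-bound repeats beside each anchor. Could those stall cohesin or disturb CTCF? Dense, tightly bound arrays can impede extrusion, and neither three clones nor auxin would expose that, since every clone has the arrays and auxin removes extrusion altogether. However, the CTCF sites remain intact, the cassettes and their promoters are gone, and low expression should limit occupancy. The arrays also sit where cohesin already stops. A stall there would change the loop length by only about 1–2%. To shift the mean substantially, they would have to change boundary strength considerably, which seems unlikely beside functioning boundaries.

Then I'm measuring array centres, perhaps 5–7 kb from each anchor, and chromatic correction won't remove that offset. If each contributes roughly 50–70 nm in a random direction, it adds approximately in quadrature, turning an illustrative 350 nm into about 360 nm. That would matter for a closed loop, but little for the overall mean.

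The auxin reference also implies degron-tagged cohesin, which can be partly degraded even without auxin. A substantial loss would expand the domain, and this wouldn't cancel against ordinary cells. With a well-behaved degron line I'd expect only a small effect, and comparing its untreated cohesin level with the parental line is easy before cloning.

So I'd go ahead, expecting your corrected figure to be a good estimate of the native mean anchor separation, probably within roughly 10% and perhaps slightly high. It will apply to cells in which the locus is unreplicated, meaning G1 and early S, and auxin should increase it. A capture-based contact map of tagged and parental cells would document that the domain is preserved, but I see no reason to redesign the construct.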